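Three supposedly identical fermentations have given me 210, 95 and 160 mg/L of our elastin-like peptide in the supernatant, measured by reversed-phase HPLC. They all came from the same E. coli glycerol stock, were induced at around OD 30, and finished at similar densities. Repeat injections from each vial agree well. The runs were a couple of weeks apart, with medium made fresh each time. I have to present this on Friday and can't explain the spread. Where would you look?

I'd look first at sample handling. Elastin-like peptides separate out when warm or salty, so a variable share may have been spun down with the cells or caught on the filter. Repeat injections wouldn't reveal that. If you kept whole broth, split it, hold one half on ice for an hour and spin it cold, and process the other warm. A higher cold result points to the cause, though freezing broth can itself release product. Without broth, extract saved pellets in cold, low-salt buffer. In future, chill before clarifying.

Next, if the batches were assayed on different days, suspect calibration. Rerun all three retained supernatants, chilled and mixed, in one sequence with fresh standard. If they converge, the spread was analytical.

If it persists, run pellets and supernatants on a gel, using copper stain if Coomassie shows your peptide poorly. Similar totals with different splits indicate variable release or lysis, which supernatant DNA can help distinguish. Different totals point to expression, so compare post-induction feed, oxygen, temperature and medium lots, and check plasmid retention.

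For Friday, show all three values, with a mean of 155 mg/L and SD of 58, and say that injection repeatability is good while sample preparation and culture variation are still being separated. If time allows only one experiment, do the side-by-side rerun.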